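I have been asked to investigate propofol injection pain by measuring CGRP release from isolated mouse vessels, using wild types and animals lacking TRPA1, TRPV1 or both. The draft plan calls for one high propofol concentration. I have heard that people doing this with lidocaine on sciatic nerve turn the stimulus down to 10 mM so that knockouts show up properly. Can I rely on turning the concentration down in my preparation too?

For lidocaine on that nerve, the remedy is dependable. At 10 mM, either knockout loses about nine-tenths of its release and the double knockout loses it all. Without that precaution, at 30 mM, a channel-independent route lets the knockouts respond, wild-type release drops, and the channels appear irrelevant.

I am changing both drug and tissue, though. Propofol may or may not mask a knockout in vessels, and the lidocaine figure gives me no working concentration for it. An arbitrary dilution could leave me too high, or too low to measure anything.

What I can carry over is the way of choosing. I will expose wild-type and double-knockout vessels to several widely spaced propofol concentrations, with matched vehicle controls. Each segment gets one stimulation, and I subtract its preceding baseline. If the wild-type response shrinks as the dose rises, or the knockout begins responding, I will distrust that end of the range as a test of the channels.

I will run this pilot first, and save the single knockouts for the concentration that gives the clearest separation.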